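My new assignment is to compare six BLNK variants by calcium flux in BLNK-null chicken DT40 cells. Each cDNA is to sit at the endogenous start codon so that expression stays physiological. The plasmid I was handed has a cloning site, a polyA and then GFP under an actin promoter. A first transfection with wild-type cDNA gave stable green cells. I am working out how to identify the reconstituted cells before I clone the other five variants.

If I gate on green and see no flux, I could blame a variant that was never expressed. This GFP runs from its own promoter, and such a neighbour can leave a promoterless cDNA silent even with a polyA in between. Promoter interference is only a suspected explanation, and I know of no evidence at this locus, so the wild-type cells are my test.

I will stain them for BLNK beside parental, null and donor-only cells. After subtracting background, I will divide the BLNK-positive fraction by the green fraction. I want a value close to one and parental intensity per cell. If the value is low, PCR with one primer beyond the homology arm will help separate poor targeting from correctly placed but silent cDNA.

Silent cDNA means a new backbone. I will delete the actin promoter and the intervening polyA, remove the BLNK stop codon, and continue in frame through P2A into GFP. These B cells normally transcribe the locus, so a linked reporter should be visible. I will clone the variants only once wild-type BLNK both stains normally and restores flux.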